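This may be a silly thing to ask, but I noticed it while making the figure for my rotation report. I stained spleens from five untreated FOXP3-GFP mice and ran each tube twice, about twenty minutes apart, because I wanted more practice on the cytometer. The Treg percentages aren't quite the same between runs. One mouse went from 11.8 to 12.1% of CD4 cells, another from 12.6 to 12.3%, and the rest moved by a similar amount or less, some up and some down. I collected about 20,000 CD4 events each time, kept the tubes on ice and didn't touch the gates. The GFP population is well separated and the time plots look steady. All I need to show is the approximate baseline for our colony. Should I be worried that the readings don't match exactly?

No, your readings agree as well as you could expect. Each run samples different cells from the tube, and with 20,000 CD4 events at about 12% Tregs, counting alone gives a standard deviation of roughly 0.23 percentage points. Two runs will therefore commonly differ by 0.3 points, and occasionally by 0.6. Small shifts in both directions are just what that looks like.

For the figure, average the two runs for each mouse and plot those five values with their mean and standard deviation. Your n is five, because the repeats came from the same tubes. The legend could read, "GFP-positive cells as a percentage of splenic CD4 cells; each point is one mouse, averaged over two acquisitions." There's no need to repeat anything.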